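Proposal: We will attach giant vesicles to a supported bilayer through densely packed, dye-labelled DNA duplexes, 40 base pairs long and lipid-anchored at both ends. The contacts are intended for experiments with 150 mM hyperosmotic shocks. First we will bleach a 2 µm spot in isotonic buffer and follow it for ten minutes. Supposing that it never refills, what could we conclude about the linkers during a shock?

Review: This would take a negative from undemanding conditions and extend it to demanding ones. Capacities that need provoking are underestimated that way. The mould Aspergillus niger makes almost no resting bodies on ordinary plates, yet makes plenty on malt agar with detergent, for reasons unknown.

Isotonic buffer is your ordinary plate, and a blister is the provocation. You could conclude that the linkers barely diffuse, but calling them immovable might lead you to infer rupture where they actually slide.

Biotin-neutravidin bonds that show no recovery are nevertheless shoved aside intact, since stretching is a much stronger drive than thermal motion. Crowding just leaves the dark holes smaller and nearer the edge. I suspect your duplexes will also be pushed aside, though they might come apart first, and their greater length should favour larger, more widespread holes. Add a lipid dye and film both channels from the shock's first seconds. Check for dark holes under domes, then total the background-subtracted DNA signal across the contact. Displacement should conserve it, whereas a fall exceeding photobleaching would suggest breakage.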